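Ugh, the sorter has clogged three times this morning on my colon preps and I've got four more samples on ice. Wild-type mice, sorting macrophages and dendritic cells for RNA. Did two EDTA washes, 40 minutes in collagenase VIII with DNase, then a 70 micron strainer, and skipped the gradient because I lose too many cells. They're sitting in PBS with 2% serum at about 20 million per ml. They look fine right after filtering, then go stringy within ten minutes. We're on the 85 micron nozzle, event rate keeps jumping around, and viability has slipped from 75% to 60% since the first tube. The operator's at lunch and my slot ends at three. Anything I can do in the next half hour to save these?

Yes, they're probably salvageable. The strings are almost certainly DNA from dying cells, so filtering won't last until you put DNase back.

- Spin at 300 to 400 g for five minutes. Resuspend in HBSS with calcium and magnesium, 2% serum and 100 µg/ml DNase I, or add DNase and 5 mM MgCl2 to your buffer. Leave out EDTA, which blocks the enzyme.
- Give them five to ten minutes at room temperature, wash once, then resuspend cold at about 5 million per ml with 25 to 50 µg/ml DNase and magnesium.
- Filter through 35 to 40 micron mesh just before loading, and run small portions, keeping the rest on ice.
- Text the operator now about switching to the 100 micron nozzle, which is gentler and clogs less, but needs around 20 minutes to set up.

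If the first tube stays smooth for ten minutes, you're ready. If not, repeat with fresh DNase, or use CD45 beads if handy, allowing about 30 minutes.

Keep the flow rate low, gate out dead cells and collect into lysis buffer for bulk RNA. Alternate experimental groups and cap the time per tube so all four get a turn. A few thousand cells will do for a low-input kit, so take smaller yields today rather than holding them overnight.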